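Dear colleague,

A fluorescent reporter can dim when a prime editor's DNA-nicking enzyme is merely directed to its gene, with no edit made. Nobody knows why. A control guide that targets nothing misses this, so editing looks better than it is.

Similarly, an insertion that switches on rescue genes in fly glia can itself lengthen a mutant's nerve cord, possibly by disrupting a gene. Comparison with flies lacking it hides rescue. Both baselines overlook the machinery's own effects.

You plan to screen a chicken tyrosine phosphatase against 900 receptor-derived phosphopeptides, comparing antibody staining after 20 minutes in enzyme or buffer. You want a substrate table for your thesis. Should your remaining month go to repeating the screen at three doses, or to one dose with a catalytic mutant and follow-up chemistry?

Your baseline omits the machinery too, so its presence and its action are confounded. Like the nicking enzyme, your phosphatase might lower signal just by arriving, perhaps by covering the epitope. That could increase with dose and fill your table with false entries.

Take the second course. A fainter spot is no proof of dephosphorylation, and inactive enzyme can give more hits than active, though this is thinly documented and unexplained. Match the mutant's concentration, but don't simply subtract its hits, since it may trap real substrates. Probe the slides for bound enzyme. Then assay soluble hits by HPLC beside a random non-hit and a known substrate, and tabulate as substrates only those that form product.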